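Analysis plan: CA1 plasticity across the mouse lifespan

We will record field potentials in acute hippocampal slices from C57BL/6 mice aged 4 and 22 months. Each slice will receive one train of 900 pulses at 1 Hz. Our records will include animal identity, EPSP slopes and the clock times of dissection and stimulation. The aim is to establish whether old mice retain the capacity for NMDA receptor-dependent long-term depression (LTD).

The primary comparison will use trains started 5–7 hours after dissection, with start times balanced across ages. In rat slices, this form of LTD emerges over several hours, and more slowly in old tissue. Giving both groups the same short rest could thus make a delay look like an impairment, however steady the baselines.

Because that schedule rests on limited rat evidence, we will first run a mouse pilot with trains spread from three to beyond seven hours. We will plot LTD against elapsed time for each age and move the window if either curve is still climbing. We will also verify that 80 µM D-APV blocks LTD in the chosen window.

Percentage LTD will be 100 × (1 − slope at 30–40 minutes after the train / baseline slope). A mixed model will include age, time since dissection and their interaction, with slices nested within mice. We will present 3–5 and 5–7 hour estimates separately, because pooling conceals a transient gap and nobody knows which period better represents the living brain.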